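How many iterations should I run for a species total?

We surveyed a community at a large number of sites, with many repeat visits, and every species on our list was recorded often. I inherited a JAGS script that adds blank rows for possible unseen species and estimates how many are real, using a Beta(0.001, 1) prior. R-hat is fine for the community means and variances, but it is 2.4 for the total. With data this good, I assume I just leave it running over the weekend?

A longer run may change little. In this data-augmented occupancy setup, richness gets its worst R-hat, sometimes infinite, when hardly any species went undetected, because the inclusion indicators on those blank rows switch very rarely. Thin datasets usually mix better, though their totals are imprecise and often too high.

Restart with the blank rows switched off in one chain and partly on in the others, then examine each richness trace. Keep judging the community parameters separately. If chains still freeze, say that few species appear to be missing and that poor mixing makes the interval unreliable.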